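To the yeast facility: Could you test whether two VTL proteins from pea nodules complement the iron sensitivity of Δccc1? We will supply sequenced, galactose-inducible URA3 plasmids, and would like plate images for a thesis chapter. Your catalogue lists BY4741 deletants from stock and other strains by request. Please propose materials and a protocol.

Your request specifies a deletion but leaves the rest of the genome open. In any rescue test, those other genes help set how much activity is needed before growth improves, so a functional protein can score as inactive.

For your pea proteins, that risk comes with our stock strain. VTL rescue that is visible in the W303 derivative DY150 can disappear in BY4741. Nobody knows why, and few proteins have been examined, but your chapter could end up reporting two false negatives.

We therefore propose requesting DY150 Δccc1 and its parent. We would spot fivefold dilutions on uracil-free galactose plates, with and without 5 mM FeSO4, alongside empty-vector controls and Arabidopsis VIT1 in that background. Growth above the empty-vector mutant will count as rescue, even if it falls short of wild type. Please enter DY150 on the order form.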